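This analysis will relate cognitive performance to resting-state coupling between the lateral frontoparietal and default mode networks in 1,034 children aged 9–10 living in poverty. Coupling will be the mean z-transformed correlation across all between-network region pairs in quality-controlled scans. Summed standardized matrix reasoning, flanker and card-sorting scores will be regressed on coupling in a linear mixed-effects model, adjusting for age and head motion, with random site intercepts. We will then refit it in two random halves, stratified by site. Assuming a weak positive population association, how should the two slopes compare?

Each half will contain about 517 children and, with random allocation within sites, will estimate the same population slope. Its standard error will be about 1.4 times that of the full sample, or roughly 0.044 on a standardized scale.

One concern is that a few children with extreme coupling or scores could set the direction in their half. As a rough calculation, a child three standard deviations out on both variables shifts the standardized slope by 9/517, or about 0.02. Cancelling a slope of 0.07 would take about four such children, all pulling the same way with nothing offsetting them. That is unlikely when coupling is averaged over many region pairs, scans are quality controlled, motion is adjusted for and the outcome combines three tests.

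Ordinary sampling error matters more. If the true standardized slope is 0.10, both halves will be positive roughly 98% of the time. At 0.05, that falls to roughly 75%. An occasional sign reversal therefore needs no special explanation.

You should expect two small positive slopes, lying on either side of the full-sample estimate, with overlapping confidence intervals. Their difference will have a standard deviation of roughly 0.06, so one could easily be twice the other, and one or both may miss significance. Compare the estimates and intervals, and treat agreement as evidence of internal stability, since the halves come from the same cohort and are not an independent replication.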